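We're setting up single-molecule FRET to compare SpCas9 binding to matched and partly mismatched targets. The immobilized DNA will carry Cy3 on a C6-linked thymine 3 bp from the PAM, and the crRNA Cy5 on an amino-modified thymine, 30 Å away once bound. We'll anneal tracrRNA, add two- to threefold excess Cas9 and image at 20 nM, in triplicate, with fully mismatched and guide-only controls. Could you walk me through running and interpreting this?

At 30 Å, well inside the roughly 55 Å Förster radius, bound complexes should give FRET around 0.9. To obstruct Cas9, the dyes would need to disrupt PAM contacts or pairing, which is unlikely with flexible linkers, and all your targets share the same labels.

Preassemble the complex for about ten minutes, tether DNA sparsely on PEG-passivated slides, and image with oxygen scavenger and Trolox. Correct for leakage, measure photobleaching, and set background from your two controls. Then compare high-FRET fractions, arrival rates and dwell times across replicates.

Read high FRET as target binding. Expect matched DNA to bind stably, PAM-proximal mismatches to make binding rare or brief, and several PAM-distal mismatches to be tolerated.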